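Dear student,

Anyone reprogramming rat fat cells into myelin-forming cells would assume that the standard myelin lineage markers reveal converts. However, the starting stromal cells already make several, and another appears without full conversion, so success is overcounted.

Tumour immunologists meet something similar. A pair of surface proteins that mostly marks conventional T cells in blood can mark regulatory-looking cells in breast tumours, possibly ones changing identity. Both fields inherit a definition made without the troublesome cells in view.

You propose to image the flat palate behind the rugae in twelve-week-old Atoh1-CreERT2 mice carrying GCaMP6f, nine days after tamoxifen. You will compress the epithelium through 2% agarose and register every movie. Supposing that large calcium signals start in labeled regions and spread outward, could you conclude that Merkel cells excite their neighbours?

Your definition is inherited too, from skin, and it may admit palate cells that nobody considered then. Fluorescence is your myelin marker, and other epithelial cells are your unconverted fat cells. You could describe their behaviour accurately and give Merkel cells the credit.

In adult oral epithelium this driver can label mostly non-Merkel cells, though few animals support that finding. Non-Merkel cells can also produce large, spreading signals, and they respond to compression even in mice without Merkel cells. You could therefore claim only that labeled epithelial cells respond.

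Use VGLUT3-Cre, and stain whole mounts for GFP and keratin 8 to measure what fraction of labeled cells are Merkel cells. To ask whether the waves need them, image Fura-2-loaded epithelial Atoh1 knockouts. For the Merkel response itself, analyze single cell bodies about 9–12 µm wide, keeping only clustered ones if you move to gingiva.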